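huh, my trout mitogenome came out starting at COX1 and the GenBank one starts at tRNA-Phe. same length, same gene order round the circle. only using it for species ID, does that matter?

No, it doesn't matter. The mitogenome is circular, so the assembler just opened it at a different point, and starting at tRNA-Phe is only a convention.

For species ID, pull out COX1 and search it against BOLD or GenBank. If you BLAST the whole mitogenome, the match may appear in two pieces, which is harmless. You'd only need to rotate it to tRNA-Phe for a whole-mitogenome alignment. Do remember that trout hybridise, and mtDNA identifies only the maternal line.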